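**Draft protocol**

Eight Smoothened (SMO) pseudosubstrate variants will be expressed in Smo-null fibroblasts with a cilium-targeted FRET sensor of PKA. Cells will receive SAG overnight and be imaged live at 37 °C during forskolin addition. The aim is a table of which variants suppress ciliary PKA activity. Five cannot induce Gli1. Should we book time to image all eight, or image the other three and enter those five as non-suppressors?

**Comments**

The shorter route fills one column of a table from another. That is unsafe when the columns describe different stages of signalling, because failure at the last stage doesn't reveal what an earlier sensor will show. Here it could create up to five false non-suppressors, and a perfect agreement with Gli1 that was never measured.

With a fixed-cell ciliary phospho-VASP reporter, W622A/R632A/R633A can suppress the signal despite being unable to activate transcription. The reason is unknown and reports from other labs are mixed. Whether a live FRET sensor behaves likewise needs checking, so image all eight.

1. Include null, wild-type and W622A/R632A/R633A cells, and match ciliary SMO levels among the expressing lines.
2. Add A635S, designed to turn the pseudosubstrate into a substrate. It weakens VASP reporter suppression, so it is the best candidate for an impaired control.
3. Titrate forskolin to an intermediate sensor response, and confirm that H89 blocks it.
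4. Measure Gli1 mRNA in parallel cultures, and enter both measured values for every variant, including those where they disagree.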